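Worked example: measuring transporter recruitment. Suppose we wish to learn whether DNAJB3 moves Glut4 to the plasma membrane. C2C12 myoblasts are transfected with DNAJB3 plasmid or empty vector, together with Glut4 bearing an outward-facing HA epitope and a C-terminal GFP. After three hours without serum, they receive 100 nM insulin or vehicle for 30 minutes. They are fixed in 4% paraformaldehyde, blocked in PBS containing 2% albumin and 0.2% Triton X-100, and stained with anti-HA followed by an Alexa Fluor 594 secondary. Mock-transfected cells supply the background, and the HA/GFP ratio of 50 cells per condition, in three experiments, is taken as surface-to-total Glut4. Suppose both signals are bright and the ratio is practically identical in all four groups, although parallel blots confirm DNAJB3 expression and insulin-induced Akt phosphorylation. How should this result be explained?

I start by imagining myself as a tagged Glut4 molecule. After three hours without serum, I am probably in an internal membrane, with my GFP in the cytosol and my HA epitope facing the vesicle lumen. Insulin arrives, Akt is phosphorylated, and over 30 minutes my chance of being at the surface rises. If I get there, my HA faces the medium. Paraformaldehyde then fixes me in place, and the measurement depends on antibody reaching me only if I made that journey.

Next, though, I sit in 0.2% Triton X-100, which opens both the plasma membrane and my vesicle. Anti-HA can now find me wherever I am. Could this be just a small inflation of the surface signal? I don't think so, because this is a standard permeabilizing concentration and most Glut4 is intracellular, even after insulin. Red and green both report total tagged protein, so moving me changes neither. Mock-transfected cells have no HA to expose this problem, and the blots only establish expression and signalling.

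I also wonder whether I simply failed to move, since C2C12 myoblasts have a modest insulin response and Akt phosphorylation does not guarantee translocation. That is possible, but even a strong response would give a flat ratio after this staining, so I cannot infer it from these data.

I therefore explain the identical ratios as a permeabilization artefact: the assay measured total over total, and it says nothing about whether DNAJB3 recruits Glut4. I would repeat it with no detergent in the blocking, antibody or wash solutions, or label chilled live cells with anti-HA before fixation, since fixation alone can cause some leakiness. I would keep a permeabilized sample as the total-staining reference, and require peripheral HA staining and an insulin-induced rise in empty-vector cells before interpreting DNAJB3.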